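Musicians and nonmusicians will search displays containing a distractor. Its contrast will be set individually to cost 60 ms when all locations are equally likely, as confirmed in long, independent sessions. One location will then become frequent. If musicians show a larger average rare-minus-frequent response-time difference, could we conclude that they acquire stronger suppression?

Groups are being compared on a derived score, which any unequal ingredient can tilt. Neurons that fluoresce less per spike, for example, probably have their firing underestimated. Suppression scores similarly rise with attentional capture, so a more distractible group can seem to learn more.

That requires a difference in capture, and here both groups start with the same verified cost. The conclusion would be reasonable without further adjustment.

1. Calculate each person's difference from mean correct response times.
2. Compare the group means, giving a confidence interval.
3. If musicians clearly score higher, report stronger learned suppression in this task.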